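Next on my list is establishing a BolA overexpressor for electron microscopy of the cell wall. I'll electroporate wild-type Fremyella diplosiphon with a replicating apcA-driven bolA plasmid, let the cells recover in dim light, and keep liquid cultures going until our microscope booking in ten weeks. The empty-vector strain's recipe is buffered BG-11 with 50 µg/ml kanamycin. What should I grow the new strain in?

That recipe was made for cells that pay little for carrying spare plasmids. Mine will make a potent regulator from every copy. If tougher selection favors copy-rich cells, as it probably does, then insisting on high resistance amounts to selecting for an overdose. At 50 µg/ml my BolA cultures would lyse, and I might blame the electroporation. Nearer the limit, I could end up photographing dying walls and calling them the phenotype.

This construct needs low single digits: about 3.5 µg/ml at most, roughly a fifteenth of the recipe. I'll include low-dose plates as a precaution, then start flasks at 3.5 and 2, with plasmid-free cells to test selection. Since early growth can flatter a strain's tolerance by about four times, I'll trust a dose only after several subcultures without blue or pink supernatant. Then I'll grow the control at that dose too, and blot for elevated BolA before fixing anything.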